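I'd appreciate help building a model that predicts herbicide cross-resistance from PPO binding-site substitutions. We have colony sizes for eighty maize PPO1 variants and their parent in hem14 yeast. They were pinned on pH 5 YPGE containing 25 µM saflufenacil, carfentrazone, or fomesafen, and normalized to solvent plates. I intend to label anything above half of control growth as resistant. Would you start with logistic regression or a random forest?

Check the labels before choosing either. Apply your cutoff to the parent for each herbicide. If the parent comes out resistant, that column cannot teach a model about binding, because the compound never suppressed sensitive cells.

Your dose may well be too low, as inhibition on agar often takes hundreds of times the enzyme IC50. An intermediate pH also has a cost. At pH 5, saflufenacil has about a fifth as much of the uncharged form, which probably drives uptake, as at pH 3. Yet acidifying every plate would weaken carfentrazone.

For each failed column, expose the parent to a twofold concentration ladder at pH 3 and pH 6. Center saflufenacil on 500 µM, expecting pH 3 to work, and carfentrazone on 100 µM, expecting pH 6. Neither is an established optimum. Repin the collection where parental growth nearly disappears, with pH-matched solvent plates and roughly four biological replicates.

If fomesafen never suppresses the parent, which is plausible despite its potency, treat its labels as missing until you have enzyme measurements. Then begin with regularized logistic regression.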